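An enzyme fresh from an E. coli purification can already carry the phosphate groups that activate it, probably attached by the bacterium's kinases. Add a kinase deliberately and activity barely rises, so the modification looks unimportant. Any treatment can be underrated when preparing the sample has already delivered it.

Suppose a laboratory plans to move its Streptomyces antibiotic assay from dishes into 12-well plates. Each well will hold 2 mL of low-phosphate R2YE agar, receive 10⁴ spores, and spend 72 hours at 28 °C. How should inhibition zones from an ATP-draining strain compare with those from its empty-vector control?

Here too, preparation may deliver the treatment. The construct, like the added kinase, could find its work already done, because crowded cultures probably starve themselves of energy. These wells offer as little food per spore as 10⁵ spores on a 20 mL dish. The zones may therefore be misleadingly close.

In dishes, that density can induce production in the control and mask the construct, even while extracts still differ. Experience varies between labs, and wells need their own check. Match the sparse dish condition of 10³ spores by starting at about 100 per well, and include 1,000 and 10,000. Compare strains where both grow reproducibly and control zones remain small, and examine apparent ties by LC-MS.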